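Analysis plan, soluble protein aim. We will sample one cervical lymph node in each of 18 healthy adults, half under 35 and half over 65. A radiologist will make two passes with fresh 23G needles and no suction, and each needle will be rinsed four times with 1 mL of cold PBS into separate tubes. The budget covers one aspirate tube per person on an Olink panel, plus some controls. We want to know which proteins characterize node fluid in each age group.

We will assay the first flush of the second pass. The first pass may look cleaner, but it tends to recover less protein and give less consistent profiles. Rinsing dilutes a few microliters about a hundredfold, so weak recovery pushes proteins below detection. Pooling later flushes would dilute them further.

Tubes will be spun at 400 g for five minutes and supernatants frozen separately at −80°C. Only cells will be pooled. Redness will be recorded but will not justify exclusion.

To assess carryover, we will fill an identical needle with each donor's finger-prick blood, flush it with 1 mL of PBS, and process it identically. Under one detection rule, we will count proteins detected in the aspirate but not its control, then summarize them by age. These will be reported as enriched, since local secretion is unproven.

Evidence for the pass preference is thin. We will therefore reserve pilot wells to compare both first flushes on that count, overall abundance, and correlation between donors.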